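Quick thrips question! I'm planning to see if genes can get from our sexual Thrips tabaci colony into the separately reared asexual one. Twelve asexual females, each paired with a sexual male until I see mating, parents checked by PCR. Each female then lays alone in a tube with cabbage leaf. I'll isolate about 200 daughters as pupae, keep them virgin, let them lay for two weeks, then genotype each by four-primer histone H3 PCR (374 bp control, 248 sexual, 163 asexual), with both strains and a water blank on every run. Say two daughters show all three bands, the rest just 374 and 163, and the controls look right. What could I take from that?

Your PCR reports each strain's H3 allele separately, so a daughter carrying both gives all three bands. Could stray sexual thrips explain that? An intruder would lack the 163 band, and isolating pupae rules out stored sperm. You would need sexual DNA mixed into an asexual sample, which is unlikely with separate rearing, individual tubes, checked parents and clean blanks.

I'd take those two daughters as good evidence that sexual males can occasionally pass genes into the asexual line, in roughly 1% of daughters here, though two events give only a loose estimate. Genotyping their offspring would then tell you whether the paternal allele persists through asexual reproduction.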